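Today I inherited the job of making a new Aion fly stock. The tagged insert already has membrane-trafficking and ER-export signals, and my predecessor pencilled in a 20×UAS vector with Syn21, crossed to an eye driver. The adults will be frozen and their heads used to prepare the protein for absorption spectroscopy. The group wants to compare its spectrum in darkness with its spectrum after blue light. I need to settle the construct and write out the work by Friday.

The main thing is to get plenty of folded, retinal-bound protein, so I will keep the 20×UAS vector and Syn21. Absorbance is proportional to pigment concentration, and a low yield would leave me with a noisy spectrum.

I did pause over pairing that vector with trafficking signals. In a silencing experiment, efficient surface delivery means less expression is needed, and too much can disturb behaviour before the light comes on. If these flies had to respond normally before and after inhibition, I would start at 5×UAS and compare their dark behaviour with parental and no-retinal controls. But their heads are going into a homogeniser. My dark reference is a spectrum of extracted protein, and it does not depend on any neuron having worked normally.

This is my order of work.

1. I will verify the construct, have it integrated at attP2, and cross the stock to the eye driver.

2. I will rear the offspring in darkness on food containing all-trans-retinal.

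3. I will check a small batch for full-length protein on a western blot before expanding the cross.

4. I will freeze the adults, sieve off the heads, and isolate membranes in the cold, keeping light to a minimum.

5. I will solubilise them in mild detergent and purify through the tag, removing the flies' own rhodopsins and screening pigments. Heads from the driver stock will go through the same procedure as a blank.

6. I will record the dark spectrum with a weak measuring beam, illuminate at 460 nm, and record again. Then I will apply 595 nm light to check reversal. Closing takes many minutes in cells, but I will measure it afresh in detergent.

I will judge the stock by its yield of pigment that switches reversibly. The pencilled construct can be ordered as it stands.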